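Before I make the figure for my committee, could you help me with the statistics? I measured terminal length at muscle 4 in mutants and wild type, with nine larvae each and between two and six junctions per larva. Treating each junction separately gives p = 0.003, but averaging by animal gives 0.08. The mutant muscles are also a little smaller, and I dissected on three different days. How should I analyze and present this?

Treat the larva as your independent unit, with nine per genotype. Junctions from one animal are correlated, so p = 0.003 overstates the evidence. I would use a mixed model, which keeps every measurement and handles the unequal numbers per larva.

1. Make one row per junction, with length, larva ID, genotype, day, segment and muscle area. Give every larva a unique ID.

2. Check that both genotypes were dissected on each day. If so, include day as a fixed effect, since three levels are too few to estimate a random effect well. If genotypes were dissected on separate days, you cannot cleanly separate the two effects and need a balanced repeat.

3. In R, load lmerTest and fit `lmer(log(length) ~ genotype + day + (1|larva))`, with day as a factor. Add segment if you sampled several, and inspect the residuals. Exponentiating the genotype coefficient and its confidence limits gives the mutant to wild type ratio.

4. Fit a second model adding log muscle area. The first asks whether terminals differ in length, and the second whether they differ for their muscle size. Report both, because smaller muscles may be part of the phenotype. This is safer than dividing by area, which assumes proportional scaling.

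5. Plot junctions as small pale dots and larval means as large ones, with a different symbol for each day. Show the effect with its 95% confidence interval, and give both sample sizes in the legend. Add a panel of length against muscle area.

Analyzing larval means with genotype and day as factors is a simpler, equally defensible alternative. Choose your main analysis now, and expect it may land nearer 0.08 than 0.003.

If it does, tell the committee the estimated difference and that it remains uncertain. Use the variation between larvae to plan an independent, blinded repeat with a fixed sample size. More animals will help more than extra junctions per animal.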